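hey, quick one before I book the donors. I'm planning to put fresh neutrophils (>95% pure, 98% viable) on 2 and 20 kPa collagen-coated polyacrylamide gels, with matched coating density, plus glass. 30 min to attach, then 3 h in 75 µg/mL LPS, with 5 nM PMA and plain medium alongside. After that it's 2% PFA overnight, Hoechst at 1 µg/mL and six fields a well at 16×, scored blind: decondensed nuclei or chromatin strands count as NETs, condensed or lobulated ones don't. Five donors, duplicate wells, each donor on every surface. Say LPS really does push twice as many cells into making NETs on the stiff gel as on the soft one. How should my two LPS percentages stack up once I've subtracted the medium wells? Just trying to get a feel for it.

I'll start with some rough numbers. If medium alone gives 3% and LPS adds 12 points on the soft gel and 24 on the stiff one, I'd count 15% and 27%, and subtraction would return the twofold difference. A ceiling would only squeeze that if the soft gel were already approaching half of the responsive cells. Three hours is generally long enough for decondensation, and the PMA wells will show whether each donor's cells can respond. At 75 µg/mL, LPS is in large excess, so I don't expect uptake by cells or gel to exhaust it.

Next I wonder whether Hoechst could make other dying cells look like NETs. You start with 2% dead cells, and fresh neutrophils undergo little apoptosis in three and a half hours. Apoptotic nuclei also condense, so your rule excludes them. Handling damage should mostly subtract out with each surface's medium wells, leaving only extra damage caused by LPS. If that added 3 points on both gels, I'd get 27 against 15, or 1.8-fold. To pull the ratio down to 1.5, it would have to add 12 points, as much as the entire soft-gel response, which seems unlikely with these cells.

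I also wonder about losing loosely attached cells from the soft gel, which would shrink the denominator. Losing a tenth of the non-NET cells would only turn 15% into about 16%. It would take losing about half to erase the difference, which is unlikely with gentle fixation and would be obvious in your total counts.

So I'd expect your corrected stiff-gel percentage to be about twice the soft-gel one, something like 24% against 12%, perhaps with slight compression. The absolute levels may vary considerably between donors, but I see nothing here that should hide or reverse the effect, and I'd go ahead and book them.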